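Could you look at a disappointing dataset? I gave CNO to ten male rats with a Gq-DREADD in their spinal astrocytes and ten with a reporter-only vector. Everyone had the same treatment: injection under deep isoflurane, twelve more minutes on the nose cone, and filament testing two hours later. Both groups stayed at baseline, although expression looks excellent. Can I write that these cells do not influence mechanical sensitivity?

Flat thresholds can arise when astrocytes are activated while a rat lies still. Touch and movement in those first minutes appear to steer nociceptive synapses toward strengthening, and without that input they weaken. Treating both groups identically cannot bring back the missing hypersensitivity, so hold off on your conclusion.

Repeat with both vectors, injecting half the rats awake and letting them roam immediately. Within each dosing condition, subtract the reporter group's mean change from baseline from the DREADD group's. A drop confined to awake dosing implicates your procedure, although it cannot separate lost input from isoflurane's own action.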